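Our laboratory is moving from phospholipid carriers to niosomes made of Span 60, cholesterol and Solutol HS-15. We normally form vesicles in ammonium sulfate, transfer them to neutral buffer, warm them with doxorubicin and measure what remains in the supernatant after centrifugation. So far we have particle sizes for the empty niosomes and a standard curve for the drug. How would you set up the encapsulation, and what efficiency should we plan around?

Entrapment in these niosomes depends on drug crossing the membrane while the gradient lasts, and doxorubicin crosses it without any warming. The customary 60 °C lowers the yield, apparently by letting the gradient escape. Neutral buffer also leaves most of the drug charged, which may be why PBS gives only about half the entrapment of alkaline Tris.

1. Hydrate Span 60, cholesterol and Solutol, at a 55:35:10 molar ratio, in 120 mM ammonium sulfate. Sonicate and extrude while the vesicles are empty.
2. Just before use, change the external solution to 0.1 M Tris, pH 9.0.
3. Combine nine parts vesicles with one part 1 mg/mL doxorubicin in saline. Allow about an hour at room temperature, protected from light.
4. Centrifuge cold, assay free and total drug, and calculate the entrapped fraction as 1 − free/total.

Plan around one half to two thirds entrapment, followed by cleanup. A preparation containing Tris throughout will show the sizable uptake that occurs without a gradient. A vesicle-free spin and a total recovery check will expose precipitation and degradation. The evidence for these conditions is limited, so confirm them on a split batch.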